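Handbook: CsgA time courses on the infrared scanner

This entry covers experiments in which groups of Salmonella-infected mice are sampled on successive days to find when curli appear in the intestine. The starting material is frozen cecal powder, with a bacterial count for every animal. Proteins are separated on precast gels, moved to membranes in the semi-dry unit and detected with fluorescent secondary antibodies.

1. Boil 50 mg powder in 500 µL SDS sample buffer for 10 minutes, spin at 25,000 × g for 5 minutes, and water-wash the pellet twice. This removes soluble protein.
2. Under the hood, add 500 µL of 90% formic acid to dissociate the fibers. Freeze for 1 hour at −80°C and lyophilize for 24 hours in acid-rated equipment.
3. Perform step 2 twice more. One pass suits cultures, but can leave intestinal curli stranded in the well, and no scanner can detect monomer that was never released.
4. Add 50 µL sample buffer, spin out debris, and promptly load 20 µL unboiled.
5. Do not trim the wells off the precast gel, because undissociated curli sit there.
6. Scan the entire membrane for monomer (15–17 kDa), dimer and well signal, using uninfected tissue to judge background. Give well-only samples extra cycles, or you may date onset too late.
7. Check blank time points against counts, since sparse colonization can escape detection.

Three cycles are not proven to release everything. Verify the shift into bands with zero, one and three cycles, and treat intensities as qualitative.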